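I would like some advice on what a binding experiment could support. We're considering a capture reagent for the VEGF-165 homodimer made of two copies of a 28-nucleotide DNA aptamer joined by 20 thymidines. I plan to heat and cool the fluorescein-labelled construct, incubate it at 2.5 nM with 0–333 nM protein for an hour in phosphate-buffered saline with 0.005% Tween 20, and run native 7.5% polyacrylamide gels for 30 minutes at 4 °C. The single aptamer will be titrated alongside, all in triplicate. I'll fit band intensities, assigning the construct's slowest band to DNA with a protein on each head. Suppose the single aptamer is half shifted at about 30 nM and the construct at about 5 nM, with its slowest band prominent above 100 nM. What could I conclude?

Once a construct has refolded and bound VEGF through one head, I see three fates for the other: it stays empty, binds the same dimer's second subunit, or captures another dimer. Two independent heads alone would move the midpoint for free-DNA loss from 30 nM to roughly 12–15 nM. Reaching 5 nM therefore suggests a further two- to threefold gain, plausibly from bridging one dimer.

As protein rises, a second dimer competes with that bridge. With such modest stabilization, I roughly estimate that two-protein complexes would become substantial at 100–300 nM, just where the slowest band appears.

Could that band instead be nonspecific association? It would require fairly strong incidental binding at physiological salt. VEGF's basic domain makes this possible, but the construct has an unoccupied or easily released specific site, and those concentrations are well above its half-saturation point. Specific binding is likelier, particularly if the single aptamer shows no comparable extra band.

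Finally, complexes enter a cold gel, where some may dissociate. Loss of the single-aptamer complex could exaggerate the advantage, so I would inspect for smearing and treat the constants as apparent, allowing for depletion by the 2.5 nM probe.

I would conclude that the construct binds about sixfold more tightly by midpoint, partly through having two heads and probably partly through modest avidity. Your slowest-band assignment is reasonable, although mobility alone does not prove stoichiometry. A same-length construct with one head scrambled should lose both the affinity gain and most of that band.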